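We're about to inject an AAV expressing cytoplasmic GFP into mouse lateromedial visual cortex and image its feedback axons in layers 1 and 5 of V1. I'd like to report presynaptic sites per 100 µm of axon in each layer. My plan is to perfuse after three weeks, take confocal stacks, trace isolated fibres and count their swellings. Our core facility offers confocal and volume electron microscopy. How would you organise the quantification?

Plan to calibrate the count before you perfuse. Filled axons can have swellings that are hollow or contain just mitochondria, and can form synapses where there is no swelling. Your number could therefore be off in either direction, and a minimum diameter won't cure that. Results aren't consistent between labs, so measure both errors in this pathway, separately for each layer.

1. Add 5 µM DiD to the perfusion flush to label vessels. Follow with 2.5% paraformaldehyde and 1.25% glutaraldehyde.
2. Image GFP and vessels at roughly 100 × 100 × 450 nm. Mark swellings now, using the rule you'll apply to the full dataset.
3. Have the core image the same region by electron microscopy (EM) at roughly 11 × 11 × 30 nm, covering at least 40–50 µm on each side.
4. Align the volumes with an affine fit to vessel branch points.
5. Place a 5 µm cube where your axon is predicted to lie, and trace the EM axons passing through it. Discard those that stray more than 5 µm from the fluorescent path. Usually one is left after about 40 µm.
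6. Confirm its identity from the pattern of swellings.
7. Inspect every marked swelling. The fraction with a synapse is p.
8. Search the shafts between them as well. Of all presynaptic sites found, the fraction you had marked optically is s. Don't skip this, since p alone can only lower your estimate.

For N swellings along L micrometres, sites per 100 µm equal 100 × p × N / (s × L). If the core can't take the job, give varicosity density with a range calculated from widely varied p and s.

Otherwise, calibrate in several mice if you can. Where both fractions are close to 1, use your counts directly. Elsewhere, report the corrected density with an interval reflecting the uncertainty in both.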